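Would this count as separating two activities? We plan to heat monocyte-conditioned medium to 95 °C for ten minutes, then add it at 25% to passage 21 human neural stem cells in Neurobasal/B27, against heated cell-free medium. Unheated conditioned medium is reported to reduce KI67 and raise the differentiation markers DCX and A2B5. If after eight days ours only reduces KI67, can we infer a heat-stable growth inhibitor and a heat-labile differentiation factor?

You would be crediting your treatment with removing a response that you haven't shown in your own cultures. Responses don't automatically carry over between culture conditions, and they needn't disappear together. When the recipient cells lose one and retain another, it looks just as though the sample had lost one ingredient.

Your cultures could give that very pattern with no heating at all. In Neurobasal/B27, monocyte-conditioned medium can reduce KI67 without raising DCX or A2B5. Passages 20–30 can also erase the rise in A2B5, the glial marker, and blunt the rise in DCX. Why is not known, and the evidence is limited to one line, but you could end up hunting a heat-labile factor on no evidence. The most you could claim is that some antiproliferative activity survives heating.

Adding unheated medium is essential, though in your present setup it may just give more flat markers. Before interpreting those, move to cells below passage 10 in KnockOut DMEM/F-12 with 2% B27. Split a single batch into heated and unheated halves, and test each at 5%, 12.5% and 25% against cell-free medium handled the same way. The unheated half should raise both markers with dose. Only if it does, and the heated half doesn't, should you describe the differentiating activity as heat-labile.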